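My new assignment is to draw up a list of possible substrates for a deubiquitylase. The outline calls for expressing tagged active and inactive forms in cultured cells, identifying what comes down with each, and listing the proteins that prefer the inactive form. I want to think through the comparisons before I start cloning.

The outline treats active enzyme purely as background, so its own partners could vanish from my list. Overexpressed UCHL3 illustrates the danger in U2OS cells: wild type recovers Ku80, an in vitro substrate, and inactive C95A doesn't. Whether my enzyme does likewise is an open question, but I can cheaply allow for it.

I'll add a tag-only sample and compare each bait with that, starting at twofold enrichment and a 5% false discovery rate. I'll keep wild-type binders even if the mutant misses them, and assay ubiquitin removal separately.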